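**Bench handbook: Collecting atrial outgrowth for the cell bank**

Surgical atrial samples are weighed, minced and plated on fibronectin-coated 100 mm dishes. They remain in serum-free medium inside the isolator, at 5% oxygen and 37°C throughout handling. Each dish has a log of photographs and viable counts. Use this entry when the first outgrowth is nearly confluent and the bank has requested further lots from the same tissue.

Most newcomers would harvest and just add fresh medium. Later lots can then fail because TrypLE probably strips the coating, leaving emerging cells with little to hold. Step 4 addresses this.

1. Aspirate and rinse with calcium- and magnesium-free saline to ease detachment.
2. Apply 1× TrypLE Select at 37°C until cells lift, stopping by about eight minutes to limit digestion.
3. Dilute, collect and rinse gently, so that the enzyme leaves and the explants stay.
4. **After every collection, cover dish and tissue with about 5 mL of 10 µg/mL fibronectin in saline for 30 minutes at 37°C.** Neither washing nor defined medium can be relied on to restore adhesion.
5. Exchange the solution for complete serum-free medium so that growth can resume.
6. Inspect daily, since near confluence may return in two to five days. Aggregates on bare plastic suggest poor attachment, so do not discard the tissue as exhausted.

Support for this precaution is limited and may be specific to the setup. Compare recoated and simply refed portions from several donors before promising lot sizes.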